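A competitive antibody assay is meant to measure the intact antigen in a vaccine. The preservative thimerosal, however, reaches the plate with the sample and depresses the signal, possibly by harming the assay's proteins. Against a preservative-free standard, that drop can be mistaken for extra antigen.

Digesting plasma with a protease invites a similar misreading. Cleavage falls at high loading, as if the protein were inhibitory, but the trend disappears once small solutes are dialysed away. Both readings get attributed to the target when they reflect the substances around it.

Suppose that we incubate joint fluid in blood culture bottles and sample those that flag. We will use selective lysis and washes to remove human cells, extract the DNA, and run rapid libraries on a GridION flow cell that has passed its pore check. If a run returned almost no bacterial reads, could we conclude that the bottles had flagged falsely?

That inference assumes the detector works as well in the sample as in clean liquid, although material left by processing can weaken it. The pore check resembles the preservative-free standard, because it never meets the extract. Any residue would act like the plasma solutes, lowering output for reasons unrelated to the target. We might dismiss a real joint infection.

Depleted blood cultures can destroy pores, probably through carryover. Joint fluid may do likewise, and rapid pore loss after loading would make the negative uninterpretable. Later cleanup is less dependable here than dialysis is for plasma. Since flagged blood cultures are mostly microbial and gain only about 1.6-fold from depletion, repeat without it.

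1. Extract 1–1.5 mL of untreated broth with an inhibitor-removal kit.
2. Apply 1.8× AMPure XP beads if A260/230 is below 2.2, and recheck before pooling.
3. Monitor a fresh flow cell and compare with subculture.
4. Filter human reads computationally, counting them to see whether joint cultures are also mostly microbial.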